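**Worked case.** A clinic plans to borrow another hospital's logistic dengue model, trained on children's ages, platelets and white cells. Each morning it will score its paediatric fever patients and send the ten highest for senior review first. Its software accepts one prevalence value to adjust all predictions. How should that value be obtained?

Age mismatch is the familiar worry, but both sites treat children.

The convenient option, expectation-maximisation (EM), holds the source hospital's case and non-case profiles constant, and a wrongly held assumption contaminates whatever is estimated. Site differences probably explain why EM tends to overstate dengue prevalence. When probabilities guide decisions, confirmed local diagnoses must supply the figure.

For that error to matter, however, the decision must depend on the probabilities' size. This clinic uses only their order. The adjustment adds the same constant to every child's log-odds, so any prevalence strictly between zero and one selects the same ten children. Use the EM value, or leave the training prevalence in place, and send the top ten for review.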